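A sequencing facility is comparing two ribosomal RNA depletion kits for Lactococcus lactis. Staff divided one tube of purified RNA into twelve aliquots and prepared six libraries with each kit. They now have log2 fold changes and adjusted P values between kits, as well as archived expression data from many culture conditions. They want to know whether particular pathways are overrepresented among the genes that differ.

Ranking by fold change is the usual route, and it can mislead when cells have responded to different conditions. To see why, write a gene's measured abundance as x = a × k, where a is its true abundance and k is its recovery during library preparation. Between groups, apart from normalization and noise,

LFC = log2(a₂/a₁) + log2(k₂/k₁).

The first term reflects regulation. Its magnitude tends to grow with the gene's general variability across conditions, so habitually flexible pathways dominate enrichment. When that term is present, one can estimate this plasticity from a diverse compendium and regress it out.

Here every library came from one tube of RNA. Thus a₂ = a₁ for every gene, the first term vanishes, and

LFC = log2(k₂/k₁).

No cell had an opportunity to respond, so plasticity contributes no regulatory change. Adjusting for it could only blur the recovery differences being sought. The facility should rank by ordinary fold change or Wald statistic, run enrichment, and interpret the hits as differences between kits.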